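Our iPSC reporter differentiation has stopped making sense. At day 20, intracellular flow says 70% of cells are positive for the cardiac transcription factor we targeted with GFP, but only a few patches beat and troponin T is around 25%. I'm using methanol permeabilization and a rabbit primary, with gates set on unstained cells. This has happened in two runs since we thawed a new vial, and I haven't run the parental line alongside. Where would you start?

I'd start with the gate, because the 70% is probably inflated. Unstained cells don't account for rabbit antibody background after methanol, while 25% troponin T and patchy beating agree on a weak differentiation.

Stain undifferentiated iPSCs and day 20 cells together, including secondary-only and concentration-matched rabbit IgG controls. If the iPSCs look positive, titrate the primary, block with 5% serum and gate on that stained negative. Also run live cells for native GFP, since methanol can destroy its fluorescence. GFP near 25% points to the stain. If the signal stays ambiguous, try 4% PFA with 0.1% Triton and check that staining is nuclear.

If live GFP is also near 70%, you may have stalled progenitors or non-myocytes, since NKX2-5 and GATA4, for example, aren't exclusive to cardiomyocytes. Co-stain for troponin T, or sort on GFP and check TNNT2 by qPCR.

For the poor yield, suspect the thaw first. Test for mycoplasma, allow three passages of recovery, and differentiate alongside the parental line. If you use CHIR, bracket your dose by 2 µM either way at two seeding densities. If both lines fail, replace the reagents. If only the reporter fails, return to an earlier vial and check its karyotype and untargeted allele, since reduced transcription factor dosage can impair differentiation.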